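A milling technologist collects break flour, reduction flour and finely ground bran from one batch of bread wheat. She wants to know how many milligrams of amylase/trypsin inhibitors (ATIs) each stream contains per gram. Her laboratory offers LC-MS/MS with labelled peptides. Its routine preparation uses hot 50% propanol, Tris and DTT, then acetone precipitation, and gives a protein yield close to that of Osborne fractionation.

**1. Does that protein yield justify using the routine preparation?**

It does not. Gluten dominates the yield, while the salt-soluble ATIs contribute only a few percent. Mild ammonium bicarbonate is likely to give more summed ATI. The propanol route falls short particularly for the dimeric inhibitors 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI, with no compensating gain in CM2, CM16 or CM17. Labelled peptides cannot correct for protein that never reaches the digest.

**2. How should she prepare the streams?**

She should extract 50 mg of each twice at room temperature, allowing 30 minutes and 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) per round. She then vacuum-dries the pooled supernatants, redissolves them in equal volumes of Tris (pH 8.5) and 1-propanol, and adds the standards. Reduction, alkylation, drying and overnight trypsin digestion follow.

**3. How can she confirm the choice?**

Findings differ between laboratories, and bran may behave differently from flour. She should prepare replicates of every stream by both routes and compare individual ATIs, especially the dimeric ones.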